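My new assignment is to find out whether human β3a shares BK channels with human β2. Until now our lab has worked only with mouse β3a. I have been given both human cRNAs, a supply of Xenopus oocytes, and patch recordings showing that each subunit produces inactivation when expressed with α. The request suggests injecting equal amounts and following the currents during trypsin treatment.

These constructs have only been tested separately, which tells me little about how they compete. Mouse β3a also works well alone, yet equimolar human β2 all but hides it. I cannot assume the same bias for human β3a, so I must titrate.

I will hold β2:α near 1:1 and try β2:β3a at 1:1, 1:4, 1:8, 1:12 and 1:24, using cRNAs made in parallel and one oocyte batch. Injected amounts will enter my models only through the effective β2 fraction, p = sQ2/(sQ2 + Q3), where s is β2's fitted advantage.

Human β3a inactivates more slowly and less completely than mouse, so I need fresh single-subunit controls. They must show distinct digestion time constants, giving a = exp(−t/τ2) and b = exp(−t/τ3), and I must allow for steady current present before digestion.

Then I can compare normalized recovery with [1 − pa − (1 − p)b]^4 for mixing and p(1 − a)^4 + (1 − p)(1 − b)^4 for segregation. I will favor a model only if a single s describes the whole series.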